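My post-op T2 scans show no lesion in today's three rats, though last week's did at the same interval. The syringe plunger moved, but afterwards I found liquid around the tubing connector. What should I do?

Most likely the toxin leaked at the connector and never reached the brain. A moving plunger doesn't prove delivery, and a blocked needle may have forced the joint open, so check for both.

Wearing gloves, reassemble the line with water or saline, dry the joint and run your usual volume at the usual rate. A wet joint with little at the tip confirms the fault. If it also won't flow through a tight new connection, replace the needle. Otherwise, fit fresh tubing and purge any trapped air. A needle mounted directly on the syringe avoids the joint altogether.

For future surgeries, confirm a droplet at the tip before and after every injection. Put a small marker bubble in the tubing too, and check that it travels the expected distance, remembering that it only proves flow past that point.

Rescan the three rats in a day or two with last week's settings, looking for needle tracks and faint or one-sided signal. If they're still blank, ask your vet about reinjection after recovery, provided your protocol allows it. Otherwise exclude them, and don't reuse them as shams, as they may have had a partial dose.

If the repaired line delivers properly but the next rat is also blank, make fresh toxin, check its pH and confirm the result histologically before operating on more.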